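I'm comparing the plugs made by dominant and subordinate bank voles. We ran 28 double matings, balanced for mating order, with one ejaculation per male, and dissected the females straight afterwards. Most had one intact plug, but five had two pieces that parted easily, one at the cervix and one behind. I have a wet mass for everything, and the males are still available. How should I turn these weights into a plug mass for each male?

For the five split plugs, enter both males' masses as missing. The cervical piece can contain material from both males, with only part of the second male's plug lying behind it. Assigning one piece to each would understate the second male and overstate what remains from the first by the same unknown amount. You also cannot tell how much of the first plug was lost.

Keep the positions, piece masses and totals on record, and report five exclusions from the individual mass analysis. Those females can still contribute to a retention analysis, marked as unconfirmed if you scored them by eye. The intact plugs probably belong to the second males, but plugs can fuse, so confirming this would take isotope labelling.

For your dominance comparison, rest every male for at least a week, give him a single mating with an unmated female, and weigh the resulting plug. If you cannot remate them all, use seminal vesicle mass, after checking in a subset that it predicts single-male plug mass in your colony.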